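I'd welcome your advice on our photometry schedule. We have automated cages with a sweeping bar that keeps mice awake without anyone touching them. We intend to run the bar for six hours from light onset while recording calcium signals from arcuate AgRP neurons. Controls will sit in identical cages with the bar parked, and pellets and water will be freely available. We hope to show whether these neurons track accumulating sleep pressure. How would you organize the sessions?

A hasty analysis could label a hunger signal as sleep pressure. AgRP neurons respond to energy deficit and food, and mice kept awake can lose about 5% of their weight with pellets in reach. Evidence from handling is mixed, with intake ranging from unchanged to more than double, so test your bar system directly.

1. Weigh each mouse at the session's finishing time on two baseline days, then after treatment. Calculate change from its own mean, and measure intake, subtracting spillage.
2. If intake rises, match it or remove pellets from both groups. Check weight anyway, because larger meals may not cover the cost of waking.
3. If weight falls, pair-feeding will not suffice. Add a parked-bar group without food for those six hours. Adjust the restriction to match the loss, and confirm that these mice sleep.
4. Consider supplementing deprived mice, with diet-matched sleeping controls, and verify that weight holds.

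Signals that differ from both fed and fasted sleepers, and survive supplementation, are your strongest candidates. Measure corticosterone too, since stress from the bar remains uncontrolled.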